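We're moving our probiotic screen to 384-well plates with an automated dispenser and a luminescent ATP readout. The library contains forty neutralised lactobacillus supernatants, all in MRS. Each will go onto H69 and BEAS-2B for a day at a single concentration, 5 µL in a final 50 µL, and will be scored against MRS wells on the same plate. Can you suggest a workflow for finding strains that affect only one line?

Start with a broth-only plate, because your 10% dose could wreck the BEAS-2B reference wells, making their scores meaningless. By MTT, approximately 3% MRS can halve that line's signal, while H69 takes ten times more. ATP thresholds may differ, so measure them.

Dispense pH-matched MRS onto both lines in twofold steps from 40% to below 0.1%. Select the highest concentration leaving both at 90% of untreated luminescence or better, after background subtraction. Predilute the library to deliver that concentration, then score each supernatant against its matching broth wells.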